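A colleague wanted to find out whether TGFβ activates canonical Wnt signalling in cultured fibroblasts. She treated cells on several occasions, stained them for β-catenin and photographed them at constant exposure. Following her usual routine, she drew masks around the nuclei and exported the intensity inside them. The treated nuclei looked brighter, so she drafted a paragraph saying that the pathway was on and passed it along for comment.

The conclusion needs a measurement of the cytoplasm. Fibroblasts exposed to TGFβ can build up β-catenin in every compartment without any increase in Wnt-driven transcription. Seen through a nuclear mask, that looks just like activation. Staining for "active" β-catenin, LEF1, TCF7 or collagen I would not resolve it, since TGFβ can raise them all regardless. The work should be revised as follows.

1. Run vehicle and TGFβ together with secondary-only samples and a positive control, such as APC knockdown against non-targeting siRNA. True activation also adds cytoplasmic β-catenin, so this control must show whether the readout responds, and how strongly.
2. Identify nuclei with DAPI and cell boundaries with a whole-cell stain. Treat everything inside the cell but outside the nucleus as cytoplasm.
3. Record the mean intensity of both regions, and obtain a background for each from secondary-only cells. Uncorrected background pushes the result towards one, most of all in faint cells.
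4. Make the decisive calculation for every cell: **(nuclear mean − nuclear background) ÷ (cytoplasmic mean − cytoplasmic background)**. An even rise throughout the cell leaves this value where it was.
5. Reduce each independent experiment to one value per condition, compare TGFβ with vehicle in pairs, and present both intensities alongside.
6. If treatment alters spreading, confirm that sampling a narrow band of cytoplasm around the nucleus leads to the same verdict.

Her claim gains support if the ratio increases with the nuclear signal. If the whole cell brightens and the ratio is steady or lower, she should describe β-catenin accumulation with no nuclear enrichment.

Either outcome needs checking with AXIN2 or a TOP/FOP reporter in matched serum. Laboratories have reached differing results, and TGFβ may really activate the pathway in some cells. The ratio itself has had only narrow testing, offers no universal threshold, and has unknown sensitivity to weak, transient or ligand-driven signals.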